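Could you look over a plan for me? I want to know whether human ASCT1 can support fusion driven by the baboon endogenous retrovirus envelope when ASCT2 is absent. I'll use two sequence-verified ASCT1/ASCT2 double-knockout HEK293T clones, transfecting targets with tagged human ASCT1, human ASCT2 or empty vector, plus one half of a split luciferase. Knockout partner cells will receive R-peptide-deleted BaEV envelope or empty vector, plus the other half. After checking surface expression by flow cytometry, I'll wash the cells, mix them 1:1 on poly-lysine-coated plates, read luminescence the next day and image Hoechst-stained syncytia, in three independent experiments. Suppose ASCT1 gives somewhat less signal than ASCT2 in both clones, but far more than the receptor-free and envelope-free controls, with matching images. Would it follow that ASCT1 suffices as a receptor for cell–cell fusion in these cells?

The claim at stake is sufficiency, meaning that supplying ASCT1 to cells lacking both transporters allows this envelope to fuse them. The first alternative is that residual ASCT2, or some other endogenous receptor, does the work. Sequence-verified knockouts make the former unlikely, and either would also act in the empty-vector targets, which give far less signal. Agreement between two clones makes a clonal peculiarity improbable. Because the partner cells are also knockouts, envelope-expressing cells should not fuse among themselves or suffer receptor interference before mixing.

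Luminescence might also arise without fusion, through reporter halves released from damaged cells or through leftover transfection complexes entering the wrong population. Washing reduces carryover, and these routes should contribute similarly to the controls. Envelope toxicity alone is covered by the receptor-free targets, and any effect of ASCT1 alone by the envelope-free partners. Poly-lysine could encourage clumps that resemble syncytia, but clumping would not mix cytoplasms and reconstitute luciferase, so the two readouts support each other.

Deleting the R peptide makes the envelope more fusogenic, but it mimics the cleavage that normally activates the protein and leaves the receptor-binding region intact. The receptor-free control shows that receptor dependence is retained. Overexpression and tagging could influence efficiency, and would matter for a claim about endogenous ASCT1 or viral entry, but the question concerns cell–cell fusion in these transfected cells. Likewise, the somewhat lower signal need not mean that ASCT1 is intrinsically the weaker receptor, since surface abundance and overnight saturation affect the comparison. Sufficiency does not depend on that ranking.

None of these risks seriously threatens the stated reading, and the experiment should go ahead as planned. With the results described, it would follow with high confidence that expressed human ASCT1 suffices as a receptor for cell–cell fusion driven by R-peptide-deleted BaEV envelope in these HEK293T cells, without ASCT2. The risk that an artefact would reproduce the whole pattern in both clones is small.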